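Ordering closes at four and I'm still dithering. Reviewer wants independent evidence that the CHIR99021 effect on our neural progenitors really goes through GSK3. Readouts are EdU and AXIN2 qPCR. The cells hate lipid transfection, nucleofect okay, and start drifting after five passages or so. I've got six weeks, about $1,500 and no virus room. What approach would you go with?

I'd nucleofect Cas9 RNPs against GSK3A and GSK3B together and assay the bulk population, which fits within two or three passages. The paralogues cover for each other, so single knockouts or partial knockdowns often leave AXIN2 unmoved.

Today, order two modified synthetic sgRNAs per gene, a safe-harbour control guide, Cas9 protein, genotyping primers and an antibody recognising both paralogues. Add LY2090314, a structurally unrelated inhibitor. That should roughly fit your budget if you have nucleofection reagents.

While the guides ship, titrate LY2090314 from about 1 to 300 nM. Then nucleofect your earliest passage, starting with 40 pmol Cas9 and 100 pmol total guide per 20 µl reaction. Check editing and protein loss at days five to seven, and assay straight away with and without CHIR, since sustained Wnt activation can change progenitor identity. Stagger three independent nucleofections.

You want the double knockout to mimic CHIR, with little further response to drug. Include a CHIR dose curve, because complete knockout may resemble a high dose, which can raise AXIN2 yet reduce EdU.

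If editing stays below roughly 80%, co-stain EdU with GSK3 and score the negative cells. Nucleofected siRNA against both genes is the fallback if cutting proves toxic, and there you'd look for sensitisation to low CHIR doses.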